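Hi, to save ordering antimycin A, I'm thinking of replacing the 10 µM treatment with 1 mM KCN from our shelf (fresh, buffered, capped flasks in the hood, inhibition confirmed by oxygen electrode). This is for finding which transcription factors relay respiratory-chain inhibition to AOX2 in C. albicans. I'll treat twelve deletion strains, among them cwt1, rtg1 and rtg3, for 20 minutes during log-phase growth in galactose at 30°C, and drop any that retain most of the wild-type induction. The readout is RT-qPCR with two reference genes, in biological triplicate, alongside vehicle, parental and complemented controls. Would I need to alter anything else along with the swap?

Antimycin A blocks complex III and cyanide blocks complex IV, so both stop the cytochrome pathway while sparing the alternative oxidase. Fresh, buffered KCN in capped flasks deals with decomposition and loss of HCN, and the electrode confirms inhibition. The harder question is whether inhibition is the only thing the cell would be sensing.

Imagine that a deletion abolishes induction and complementation restores it. A secondary mutation is excluded, and two reference genes make a normalisation artefact unlikely. The factor would be needed for the cyanide response. Yet cyanide at 1 mM also inhibits other metalloenzymes, including catalase, and reacts with carbonyls and disulfides, so the factor could be relaying one of those effects.

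What if rtg1, rtg3 or cwt1 retains most of the induction? You would drop it as irrelevant. But a true respiratory relay would look just the same if cyanide also reached AOX2 by a second route. That is biologically plausible, because an enzyme that lets cells survive cyanide is a sensible target for a pathway detecting the poison or its chemical effects. I cannot be sure that such a route operates here, but a strong one could hide every factor you want.

Would the controls reveal it? The parent would induce well, the vehicle would stay quiet, the complemented strains would look normal, and the electrode would show the expected block. Everything would pass while genuine relays were discarded, and discarded strains get no second look.

Could a lower dose solve this? It might reduce side effects, but it could also weaken inhibition, and it would not tell you which signal remained. Antimycin has its own complications, notably superoxide production, but that at least arises from the blocked chain. Validating cyanide against it would mean buying it anyway, and one vial costs little beside triplicate RT-qPCR on twelve strains.

Order the antimycin A and run the screen at 10 µM as originally planned, with its matching vehicle. I would not eliminate any strain on the strength of retained induction in KCN.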